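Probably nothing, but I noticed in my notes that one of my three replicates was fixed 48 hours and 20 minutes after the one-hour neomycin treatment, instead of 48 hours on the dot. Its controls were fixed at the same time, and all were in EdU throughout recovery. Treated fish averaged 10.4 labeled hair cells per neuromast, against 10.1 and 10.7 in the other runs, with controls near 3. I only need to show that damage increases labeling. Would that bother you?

No, that wouldn't bother me. Twenty minutes is less than 1% of a 48 hour recovery, and that replicate's controls were fixed at the same time, so they had the same extra time in EdU. Its mean of 10.4 also sits between your other two runs, and all three are more than triple the controls.

Keep all three replicates and analyze them as planned. Leave the exact time in your notebook and report fixation at 48 hours in the methods.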